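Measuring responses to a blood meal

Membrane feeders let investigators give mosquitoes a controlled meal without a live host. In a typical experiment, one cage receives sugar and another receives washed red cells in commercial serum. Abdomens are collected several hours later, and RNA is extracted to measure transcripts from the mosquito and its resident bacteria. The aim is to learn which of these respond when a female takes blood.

First find out how the serum was prepared, since it is often sold heat-inactivated. Heating is an experimental treatment. It disables components that would otherwise remain active in the midgut for hours. In Aedes albopictus, it can alter hundreds of host genes and remove an early rise in Wolbachia transcripts.

Obtain unheated serum or plasma and divide each donor's supply in two. Hold one portion at 56°C for 30 minutes, and keep the other fresh or promptly frozen. Combine each 1:1 with the same washed cells. Note the anticoagulant, because EDTA inhibits complement, and check activity with a hemolysis assay. Feed both meals and sugar in parallel, beginning with at least four pools of five abdomens each, and sample at six hours and preferably later.

Report three contrasts with confidence intervals. Unheated versus sugar best approximates natural feeding, unheated versus heated reveals what heating changes, and heated versus sugar describes the processed meal alone.

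The Wolbachia evidence is limited, and complement is an unproven cause. Not every microbe is sensitive, so measure the effect in your own colony.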